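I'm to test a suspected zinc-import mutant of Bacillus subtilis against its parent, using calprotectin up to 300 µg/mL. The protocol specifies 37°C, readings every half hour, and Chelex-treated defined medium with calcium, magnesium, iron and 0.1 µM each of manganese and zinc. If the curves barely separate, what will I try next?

My treatment could disturb feeding beyond the way I intend, and hunger would then pass for its specific effect. Worm researchers face this when auxin, added to destroy a tagged protein, also thins the animals' bacterial food, for reasons still unclear.

Calprotectin takes manganese too, and my top dose could bind 12.5 µM, far more than I supply. The parent might stall despite importing zinc perfectly well, and I'd wrongly dismiss the gene.

Results differ among labs, and I'm extrapolating from Acinetobacter, so this needs testing. After a tolerance pilot, I'll move the main dose series to 25 µM manganese with no added zinc. I'll look for improved parental growth, a lagging mutant, and rescue of that mutant by 25 µM zinc.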